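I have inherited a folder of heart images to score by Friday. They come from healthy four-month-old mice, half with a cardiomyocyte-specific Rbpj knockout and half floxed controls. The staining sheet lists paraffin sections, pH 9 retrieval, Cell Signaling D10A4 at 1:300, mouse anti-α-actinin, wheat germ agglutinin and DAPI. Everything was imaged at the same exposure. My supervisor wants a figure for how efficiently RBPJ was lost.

My first question is whether a dark nucleus can be read as missing protein. In resting heart that reading can fail with clone T6709, whose signal follows Notch activation and is nearly absent even where RBPJ is present. Controls then pass for knockouts.

The sheet says D10A4, which detects total RBPJ. Low Notch activity is therefore no obstacle, and I can score these images as they are.

I will identify cardiomyocyte nuclei from DAPI, α-actinin and the membrane outlines, then apply one RBPJ threshold with the genotypes hidden. After finding each animal's positive fraction, I will report loss as 1 − (mean knockout fraction ÷ mean control fraction).

Experience with these antibodies varies among labs, so the images should supply their own check. As I go, I will look for distinct nuclear staining with faint cytoplasm in controls, and for retained staining in the non-myocytes of knockouts. Those are ordinary quality checks, and I see no reason to order another reagent or restain.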